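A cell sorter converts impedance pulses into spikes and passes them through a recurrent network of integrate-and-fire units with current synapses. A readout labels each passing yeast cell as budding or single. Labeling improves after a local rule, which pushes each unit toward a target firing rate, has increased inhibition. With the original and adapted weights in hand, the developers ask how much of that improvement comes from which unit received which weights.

Let unit i receive excitatory drive E_i. To hold its rate near target, the rule supplies inhibition of roughly I_i = kE_i, leaving net drive (1 − k)E_i. Learning therefore sets both an overall level and a pairing.

Shuffling gives the unit roughly average inhibition, so its net drive becomes E_i − k × mean(E), plus scatter from the learned weights. Strongly driven units can then fire excessively. A collapse may thus reflect damage, whether or not the task needs learned wiring.

To isolate the overall level, define g as mean inhibitory charge per spike over mean excitatory charge. Draw weights from the original distribution, which avoids the learned scatter, and multiply inhibition by g_adapted/g_original. Freeze them, keep the inputs, and check that rates, irregularity, and correlations resemble the adapted network's.

With readouts retrained, held-out accuracy splits as

adapted − original = (matched − original) + (adapted − matched).

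The first term needs no learned wiring and can be nearly the entire gain. The unexplained share is therefore F = (adapted − matched) / (adapted − original). Estimate it across seeds, and recheck it on harder classifications, where it may grow.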